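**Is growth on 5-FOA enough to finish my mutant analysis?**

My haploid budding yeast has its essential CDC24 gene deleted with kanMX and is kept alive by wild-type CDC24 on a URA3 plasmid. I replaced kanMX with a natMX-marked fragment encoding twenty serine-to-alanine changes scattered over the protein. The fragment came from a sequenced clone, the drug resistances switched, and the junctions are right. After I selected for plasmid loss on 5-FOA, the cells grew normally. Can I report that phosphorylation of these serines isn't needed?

**Best answer**

You first need to find out how many of the twenty changes those cells carry. When your fragment integrated, the covering plasmid held a wild-type coding sequence that could erase substitutions through recombination or repair. It offers the same opportunity as the intact chromosome in a heterozygous deletion diploid. Drug resistance and junctions locate the marker, while the clone's sequence tells you only what went in. If the full mutant is lethal, 5-FOA will give you precisely the cells that lost critical changes or were otherwise rescued.

I know of no reliable rate for this, so check directly:

1. Take 5-FOA survivors from several independent transformants and confirm that they are Ura-negative.
2. Amplify the entire gene from their genomic DNA and read all twenty positions. Watch those near fragment ends or far from natMX. Mixed peaks suggest that a wild-type copy remains.
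3. Revisit transformants that gave few or no survivors. Sequence their integrated allele using chromosomal primers outside the region on the plasmid. They may hold the complete mutant.
4. Label every strain by its actual substitutions. A reverted site is untested, and its reversion does not prove that it matters.
5. If sites keep reverting, skip integration. Put the complete allele with its native promoter on a LEU2 centromeric plasmid, transform the original deletion strain, and select against the URA3 plasmid. Sequence the allele again afterward. Because copy number varies, compare with wild-type CDC24 on the same LEU2 vector.
6. If the protein shows a phosphorylation shift on immunoblots, divide shifted signal by total signal and normalize to wild type on the same gel, using at least three independent samples. This is only a proxy, and some shift may remain.
7. Look for subtler defects in budding kinetics, localization and backgrounds lacking parallel pathways.

If a verified strain grows normally, you can call phosphorylation at its confirmed sites unnecessary under those conditions. Unmapped sites could still matter.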